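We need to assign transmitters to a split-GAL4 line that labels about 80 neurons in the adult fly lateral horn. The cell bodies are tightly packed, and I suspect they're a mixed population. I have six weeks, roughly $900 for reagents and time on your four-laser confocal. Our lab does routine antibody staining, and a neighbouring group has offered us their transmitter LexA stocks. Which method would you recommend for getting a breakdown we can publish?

I'd use whole-mount HCR in situ hybridisation for ChAT, VGlut and Gad1. Three probes plus GFP fit your four lasers, giving the whole breakdown in each brain.

1. Cross to a nuclear GFP reporter now, which makes packed cells easier to separate.
2. Order probes and three spectrally distinct amplifiers. Get a quote first, since $900 is tight. Oligo pools, homemade buffers and borrowed hairpins cut the cost.
3. Pilot in weeks two and three, hybridising overnight at 37°C and amplifying overnight at room temperature. Include a no-probe control and check that native GFP survives.
4. Image six to eight brains with sequential channels, a 40x or 63x oil objective and 0.5 µm steps.
5. Score cells in 3D, reporting per-brain percentages, including unassigned and double-positive cells. Check doubles in single slices, as the signal often belongs to a neighbour.

If HCR proves too expensive or isn't working by week four, use ChAT, GABA and VGlut antibodies. GABA stains somata well, but the other two are mainly synaptic and harder to score.

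The LexA stocks are better for showing each class's projections, though flip-outs can miss cells or record developmental expression. They also use a different reporter and may label cells outside your 80, so don't convert their counts into percentages of the line. Before crossing, check that the stocks don't duplicate insertion sites in ways that complicate stock building, which could consume your six weeks.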